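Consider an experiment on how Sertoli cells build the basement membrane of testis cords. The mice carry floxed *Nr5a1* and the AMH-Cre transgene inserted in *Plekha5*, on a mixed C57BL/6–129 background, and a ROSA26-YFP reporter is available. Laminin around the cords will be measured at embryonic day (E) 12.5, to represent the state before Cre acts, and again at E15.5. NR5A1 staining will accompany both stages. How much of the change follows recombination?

The first sample may already be recombined. In these mice, YFP labels essentially all Sertoli cells by E12.5, earlier than expected. NR5A1 is still present then and is gone at E13.5, so staining for it alone misleads.

Because results differ between labs, immunostain for YFP in your own E12.5 and E14.5 testes carrying Cre, reporter and wild-type *Nr5a1*. Even partial labeling means Cre has acted. Time protein loss separately by co-staining mutants and Cre-positive controls at E12.5 and E13.5. Treat the first laminin measurement as following Cre activity unless your colony shows otherwise.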